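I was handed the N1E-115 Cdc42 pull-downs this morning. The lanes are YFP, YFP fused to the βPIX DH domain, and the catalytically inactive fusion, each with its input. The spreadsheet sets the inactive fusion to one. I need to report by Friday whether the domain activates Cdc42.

DH domains bind myosin II, which holds endogenous Dbl-family GEFs in check. Even our inactive fusion could compete those GEFs free and raise Cdc42-GTP, so setting it to one could conceal real activation. I'll divide each pull-down by its input and set YFP to one instead. If both fusions rise similarly at equal expression, I'll suspect release from inhibition and test whether less myosin IIB coprecipitates per unit of endogenous βPIX. Labs disagree about this effect, so I need to see it in our cells before claiming it.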